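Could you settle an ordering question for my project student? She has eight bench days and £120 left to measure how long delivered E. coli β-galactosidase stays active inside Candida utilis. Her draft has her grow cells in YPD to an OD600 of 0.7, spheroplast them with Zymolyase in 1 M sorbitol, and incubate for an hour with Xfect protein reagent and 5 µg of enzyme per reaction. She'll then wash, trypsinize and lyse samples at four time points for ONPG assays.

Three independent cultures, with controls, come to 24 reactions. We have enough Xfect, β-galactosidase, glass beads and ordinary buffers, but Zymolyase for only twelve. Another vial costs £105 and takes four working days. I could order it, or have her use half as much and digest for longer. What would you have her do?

Ordering takes nearly all the money and could leave only four bench days for much of the work. Halving the Zymolyase is plausible, since longer digestion often compensates, but it also prolongs the stress on cells whose protein turnover is being measured. Both options assume that the wall has to come off.

There is a good reason for that assumption, because β-galactosidase is a tetramer of roughly 465 kDa, far larger than proteins that normally diffuse through yeast walls. However, Xfect uses a cell-penetrating peptide, walls are more porous during active growth, and nothing stated shows that delivery into intact C. utilis fails. Success cannot be assumed, but testing it uses materials already available. It would also give a lifetime from cells that are not rebuilding their walls. Lysis is no obstacle, since glass beads will open them.

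The test could mislead if enzyme merely sticks outside. An enzyme-only control would not fully reveal this, because Xfect complexes may adhere and resist trypsin better than free protein does. A closer background sample receives the complete mixture on ice and is promptly washed and trypsinized. Activity well above that background, appearing only after lysis, would support uptake.

A pilot also fits the supplies and calendar. Two half-dose spheroplast reactions leave enough Zymolyase for 22 more, or all 24 at nine tenths scale. An order placed at the end of day one should still arrive around day five.

She should hold the order and spend day one comparing delivery into intact cells and half-dose spheroplasts, each against that background control. She should then run all three cultures intact if the signal is strong enough to follow its decay, otherwise use the half dose throughout, and order that afternoon only if both fail. Whether intact cells will work is uncertain, but confidence is high that finding out is worth one day.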